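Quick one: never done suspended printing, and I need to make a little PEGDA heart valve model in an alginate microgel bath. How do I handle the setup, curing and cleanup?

Print a thickened PEGDA ink, cure it fully in the bath, then dissolve the bath with citrate. Start with 20% PEGDA, 0.2 to 0.3% LAP and about 1 to 2% xanthan gum, since plain PEGDA is runny and bleeds between the microgels. PEGDA 700 gives a fairly stiff model, while 3.4 kDa or higher gives more flexible leaflets.

Centrifuge the microgels at roughly 2,000 g for 5 minutes, pour off the liquid, and transfer them without bubbles to a clear container with 5 to 10 mm of clearance around the part. The bath should hold still when tilted but close behind the needle.

Use a blunt 25 gauge needle long enough to reach the bottom, 5 to 10 mm/s, and 0.15 mm layers. Make the leaflets 0.6 to 1 mm thick, with gaps so they don't fuse. Shield the ink from light, and test a small ring first to tune the flow.

Cure immediately at 405 nm and 10 to 20 mW/cm² for about 3 minutes per side. If the surface stays mushy, add 0.1% LAP to the bath and keep prints short.

Rock in 50 to 100 mM sodium citrate for an hour or more, refreshing it and gently flushing the cusps with a pipette. Lift the valve out with a spoon, rinse, and store it in PBS, allowing for some swelling.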